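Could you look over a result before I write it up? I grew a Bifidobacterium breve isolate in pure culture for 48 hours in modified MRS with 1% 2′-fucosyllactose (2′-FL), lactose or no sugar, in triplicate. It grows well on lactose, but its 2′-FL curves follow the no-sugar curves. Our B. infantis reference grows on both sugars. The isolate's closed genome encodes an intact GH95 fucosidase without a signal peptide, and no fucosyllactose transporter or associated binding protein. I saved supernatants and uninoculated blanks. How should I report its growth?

Start with whether the enzyme can reach the sugar, which your genome already answers. Without a signal peptide, the fucosidase is predicted to stay inside the cell, and there is no transporter to bring 2′-FL to it. This is common in B. breve, and such strains are not expected to grow alone on 2′-FL.

A basal medium can sometimes hide use. Clostridia that look negative in Reinforced Clostridial Medium can consume 2′-FL in yeast-Casitone medium, and good growth on a simple sugar does not exclude that problem. However, GH95 raises this suspicion mainly when the enzyme is secreted or the transporter is present. Your isolate meets neither condition, so go ahead with the ordinary analysis.

1. Confirm that the blanks stayed clear. Growth on lactose shows that your inoculum was viable, and the reference shows that this batch of 2′-FL supports a capable strain.

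2. Calculate the area under each blank-corrected curve over the full 48 hours. Subtract the mean no-sugar area from the mean 2′-FL area, and judge the difference against the spread among replicates. Do the same for lactose.

3. Run the saved supernatants on a thin-layer chromatography plate beside uninoculated medium and standards of 2′-FL, lactose and fucose. Expect the 2′-FL spot to persist with your isolate and fade with the reference. If it unexpectedly fades with yours, compare acetate with the no-sugar control before interpreting the loss as use.

4. If the checks agree, report "no growth on 2′-FL above the no-sugar control, and no visible substrate loss, in modified MRS over 48 hours". Add that this matches a predicted intracellular GH95 with no fucosyllactose transporter.

Keep the statement to this isolate in pure culture under these conditions, since other B. breve strains may carry the transporter. You do not need to search through more media to report it.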